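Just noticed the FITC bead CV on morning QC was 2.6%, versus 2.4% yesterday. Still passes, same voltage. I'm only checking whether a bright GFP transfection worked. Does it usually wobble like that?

Yes, a move from 2.4% to 2.6% is ordinary daily variation. Bead mixing, laser warm-up and small fluidics changes can all shift the CV that much. QC passed at the same voltage, and a bright GFP signal will sit far above the negatives, so go ahead and run your samples.

Use untransfected cells to set the gate, and check that the brightest cells stay on scale, lowering the FITC voltage if they don't.

The CV would only be worth mentioning to the core if it climbed steadily over several days or started failing QC.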